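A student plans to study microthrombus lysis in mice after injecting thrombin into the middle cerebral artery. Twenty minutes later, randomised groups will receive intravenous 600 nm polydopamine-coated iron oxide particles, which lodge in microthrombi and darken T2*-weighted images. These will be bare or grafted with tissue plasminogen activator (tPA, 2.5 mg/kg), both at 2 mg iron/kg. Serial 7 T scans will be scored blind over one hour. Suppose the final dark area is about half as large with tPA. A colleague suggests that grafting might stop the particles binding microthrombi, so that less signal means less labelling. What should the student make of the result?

A smaller dark area could mean that fewer particles arrived or that labelled clots dissolved, so the amounts and timing matter. A 25 g mouse receives 50 µg of iron and about 60 µg of tPA. At roughly 0.1 pg of iron per particle, that is 5 × 10^8 particles and a million tPA molecules for each. A smooth 600 nm sphere holds only a few tens of thousands in a monolayer. Even allowing for porosity, the surface is probably well covered, and some tPA may be loosely held or free.

The colleague's concern is therefore reasonable, but coverage would have to cut capture by half or more, since magnetic blooming makes dark area relatively insensitive to particle number. Bare polydopamine also acquires a protein coat within seconds in plasma, so both preparations reach the clot covered in protein. Moreover, tPA binds fibrin, and mechanical trapping should change little if the particles remain the same size. A loss that large is possible but is the less likely explanation.

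The two processes also run at different speeds. Particles this large are mostly cleared by the liver and spleen within minutes, so labelling is largely settled early, whereas lysis generally takes tens of minutes. The dose is a quarter of the usual 10 mg/kg for mice, but it should greatly exceed circulating inhibitor, and fresh thrombin-induced clots are susceptible. Poor labelling would give a deficit from the first scan, followed by similar proportional declines. Lysis would give similar starting areas that then diverge.

The student should read the halving as most likely reflecting faster microthrombus lysis, and confirm this from the planned scans by comparing each mouse with its earliest post-injection image. Only if the gap is already present then would fibrin histology be needed to separate poor labelling from very rapid lysis.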